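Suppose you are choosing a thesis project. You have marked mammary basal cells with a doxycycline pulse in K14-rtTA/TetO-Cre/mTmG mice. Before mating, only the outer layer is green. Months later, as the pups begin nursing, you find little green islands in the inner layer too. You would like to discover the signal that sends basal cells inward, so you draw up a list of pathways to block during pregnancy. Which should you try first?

Before you choose, ask when those cells turned green. GFP tells you that Cre acted at some point in a cell or its ancestors. With this driver, that can happen in luminal cells during pregnancy, without any doxycycline. A brief burst is enough, and the cell need not stain for K14 afterward. So your islands are probably leak, and an inhibitor that removes them might only be quieting a transgene.

Your first experiment is therefore to take mice with the same three transgenes, never induce them, and breed them. Collect them at the same parity and day of nursing. In every animal, count luminal clones per amount of epithelium. Now subtract the average of these mothers from the average of your induced mothers. You have to measure this yourself, because the evidence for the leak is slim and its mechanism is unknown.

If nothing is left, you have no evidence of a conversion to block. If something is left, label nearly all luminal cells and see whether unlabeled cells dilute them. Basal cells can convert, after transplantation for example, but you must establish that they do so here.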